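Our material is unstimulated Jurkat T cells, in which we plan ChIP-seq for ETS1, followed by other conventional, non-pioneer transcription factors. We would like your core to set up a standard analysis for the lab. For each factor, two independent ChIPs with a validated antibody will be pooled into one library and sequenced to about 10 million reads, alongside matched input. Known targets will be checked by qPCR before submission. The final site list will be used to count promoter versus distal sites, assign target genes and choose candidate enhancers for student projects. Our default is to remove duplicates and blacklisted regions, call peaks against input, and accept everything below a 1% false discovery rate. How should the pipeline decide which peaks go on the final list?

A 1% false discovery rate against input identifies regions that are reliably enriched in the library. The list, however, must represent binding, and represent it comparably at promoters and distal sites.

Duplicate removal, blacklisting and matched input deal with amplification artifacts, troublesome repeats and Jurkat copy number. Antibody validation and qPCR show that the ChIP works at known targets, but say little about marginal peaks. Replicate agreement cannot test those either, because pooling erases the identity of the two ChIPs.

Input also never undergoes immunoprecipitation. Active chromatin, especially at promoters, can be recovered nonspecifically and pass the statistical test. Meanwhile, 10 million reads may miss weaker sites, which are likely to include many enhancers. Both errors would inflate the promoter share, and their size will vary with the antibody. A fixed threshold could therefore give lists of quite different quality for different factors, so the cutoff needs independent evidence.

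Non-pioneer factors bind mainly accessible DNA, which provides one such test. As peaks weaken, a fall in their overlap with open chromatin suggests that noise is taking over. Accessibility alone cannot expose nonspecific recovery of open promoters, but direct binding should also concentrate the factor's motif near peak summits. Since promoters and enhancers differ in base composition, each needs its own background of open regions with similar GC content. Motifs should be judged across groups of peaks, because individual real sites can lack one.

The pipeline should therefore use the default calls as candidates and rank them by enrichment, separately for promoter and distal sites. For each factor, it should cut each ranking where overlap with ATAC-seq or DNase-seq regions from unstimulated Jurkat cells drops away, or central motif enrichment approaches background, whichever comes first. Accessible peaks above that cutoff form the final list, with promoter and distal counts reported as sites detected at this depth.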